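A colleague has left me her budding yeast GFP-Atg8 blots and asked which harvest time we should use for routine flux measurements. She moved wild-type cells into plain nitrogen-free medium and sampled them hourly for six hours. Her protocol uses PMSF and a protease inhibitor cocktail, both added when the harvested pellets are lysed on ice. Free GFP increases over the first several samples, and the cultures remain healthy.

Most people would pick a time with a clear, still-rising wild-type signal, and that is right here. If living cells were sitting in inhibitor while I counted puncta, drug side effects could masquerade as flux, and I would need an autophagy-null time course to cap the exposure. These inhibitors only arrive at lysis, so there is no exposure to cap. I will calculate free GFP divided by free GFP plus intact fusion in each lane, using unsaturated bands, and choose a harvest time before that fraction levels off.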